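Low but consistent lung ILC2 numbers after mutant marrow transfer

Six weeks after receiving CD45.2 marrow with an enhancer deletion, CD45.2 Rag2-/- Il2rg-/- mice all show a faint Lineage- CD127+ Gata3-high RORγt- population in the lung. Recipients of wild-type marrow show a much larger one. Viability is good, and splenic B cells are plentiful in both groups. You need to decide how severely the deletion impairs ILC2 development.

Possible cause: The faint population may not come from the graft. Despite their ILC-deficient label, these hosts can harbor immature Lineage- CD127+ lung cells, some rich in Gata3 but negative for ST2 and CD25. B cells confirm engraftment without establishing where the ILC-like cells originated, and background can be just as consistent as real output.

Check: Process untransplanted mice from your colony beside both recipient groups, with matching conditioning. The background does not appear in every laboratory, and its description rests on lung staining of unirradiated mice. Do not presume that irradiation clears it.

Fix: Add an ST2+ CD25+ gate beneath the existing one. Verify that it captures almost nothing in untransplanted lungs and a distinct population after wild-type transfer. Then compare cells per lung as well as percentages.

Interpretation: Double-positive cells clearly above the untransplanted level support ILC2 production by the mutant. Cells missing the markers could be host cells, stalled donor cells, or donor cells whose marker expression depends on the enhancer. Record that outcome as inconclusive until a donor label or genotyping resolves their origin.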